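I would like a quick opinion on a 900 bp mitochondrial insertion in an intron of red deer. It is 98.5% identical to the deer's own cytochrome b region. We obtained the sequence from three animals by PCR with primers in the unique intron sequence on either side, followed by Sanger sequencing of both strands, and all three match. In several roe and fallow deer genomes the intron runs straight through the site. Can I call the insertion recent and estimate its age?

Most people would read that high identity as youth and date the sequence directly, and here that is right. Identity can mislead when assembly or polishing replaces an old insertion's bases with those of mitochondrial reads. Your sequences came from amplicons primed in the nuclear flanks, so that replacement had no opportunity to occur.

Reconstruct the ancestral deer mitogenome, of age T. Among sites where it differs from modern red deer mtDNA, find the fraction f at which your insert has the modern base. Report (1 − f) × T as a range, checked against the empty sites.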